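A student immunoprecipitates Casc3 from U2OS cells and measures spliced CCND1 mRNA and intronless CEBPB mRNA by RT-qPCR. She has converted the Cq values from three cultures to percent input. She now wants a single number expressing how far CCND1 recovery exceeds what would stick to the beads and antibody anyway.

Write recovery as R = b × E, where b is nonspecific recovery and E is true enrichment. For CEBPB, write R′ = b′ × k. With similar backgrounds, R/R′ ≈ E/k.

This equals E only when k = 1, but Casc3 crosslinks to intronless RNAs as a class. Even k = 2 halves the answer. A matched IgG IP assayed for CCND1 estimates b directly, so she should report R/b.

Since k may be near one in some labs' protocols, she should test CEBPB against IgG and after Casc3 depletion.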